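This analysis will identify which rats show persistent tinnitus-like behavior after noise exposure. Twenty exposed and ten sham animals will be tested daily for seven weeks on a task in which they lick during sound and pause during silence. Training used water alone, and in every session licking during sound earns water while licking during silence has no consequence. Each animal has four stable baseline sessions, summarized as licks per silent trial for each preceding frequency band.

Score each rat against its own baseline upper limit, as usual. That comparison becomes misleading when suppression is established with shock and the shock is later withdrawn, because even controls then lick more. These rats learned through water alone and face identical consequences before and after exposure, so there is no punishment to withdraw and no reason to add any. We will classify a rat as persistently positive if at least one band consistently exceeds its limit during weeks five through seven, and report sham performance, sound-trial licking and hearing thresholds alongside.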